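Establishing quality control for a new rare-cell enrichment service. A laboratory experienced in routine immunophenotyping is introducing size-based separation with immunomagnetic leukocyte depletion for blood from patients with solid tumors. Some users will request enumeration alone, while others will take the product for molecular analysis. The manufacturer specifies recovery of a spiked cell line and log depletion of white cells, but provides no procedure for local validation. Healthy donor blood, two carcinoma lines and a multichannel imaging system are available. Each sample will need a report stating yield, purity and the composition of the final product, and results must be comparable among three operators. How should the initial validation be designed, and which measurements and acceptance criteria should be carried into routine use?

Validate the whole process with spiked donor blood, splitting each donation among all three operators. A practical design uses six donors over at least three days, with 0, about 10, 50 and 500 cells per tube, alternating the two lines. Count low spikes directly, include at least ten unspiked donors to set the background limit, and test the longest intended holding time.

Stain the product for DNA, cytokeratin, CD45 and CD66b, since CD45-dim granulocytes otherwise go unidentified. Add concanavalin A for bare nuclei, glycophorin A for erythroblasts and CD41 for megakaryocytes (continuous staining, since puncta are platelets). Bare nuclei lack the antigens needed for depletion and can be the largest background class, though proportions may differ on your system. Score them as lectin-positive, antibody-negative and without cytoplasm. Intact cells can also bind the lectin, so apply it before fixation and titrate on cells and isolated nuclei.

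Report tumor cells, each background class, double positives and unclassified events, with purity as tumor cells over all nucleated events. Patient yield is cells per mL, because recovery is measurable only in controls, and cell lines tend to overestimate it.

Reasonable starting criteria are recovery of at least 70% and a CV of 20% or less at the higher spikes, operator means within 10 percentage points, and depletion meeting the manufacturer's claim. Aim to classify about 90% of the background. Judge the lowest spike by detection rate. For molecular users, confirm detection of a known variant in the product and set purity requirements by assay, offering single-cell picking when bulk purity is inadequate.

Routinely, record blood volume, processing delay, composition and residual leukocytes for every sample. Include staining controls in each batch, and run a spiked control and blank weekly and with new lots. Set control chart limits after about 20 runs, and compare operators on blinded images quarterly.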